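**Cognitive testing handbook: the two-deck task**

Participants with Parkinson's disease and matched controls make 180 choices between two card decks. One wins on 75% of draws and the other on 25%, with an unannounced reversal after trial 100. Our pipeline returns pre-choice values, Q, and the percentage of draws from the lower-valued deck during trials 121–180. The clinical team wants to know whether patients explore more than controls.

The scoring window follows 100 trials favouring one deck, which is now usually the lower-valued one. Habit can outlast value relearning by dozens of draws, so even this late window can count stronger habit as exploration.

1. Label each participant's pre-reversal favourite "old", to establish habit's direction.
2. Report P(choose old | Q(old) < Q(new)) and P(choose new | Q(new) < Q(old)) after reversal, with denominators. The first includes habit, while the second opposes it but is sparse.
3. Calculate lower-value choices on the pre-reversal plateau, where habit supports the better deck. Broad randomness predicts increases in both phases. Extra old-deck draws alone suggest habit or slow relearning.
4. Fit all trials with P(old) = logistic(βΔQ + κΔH), using old-minus-new differences. Each deck's H starts at zero and updates by η(c − H), where c is 1 when drawn and otherwise 0. Estimate η, because one-trial stickiness misses slow habits.
5. Cross-validate hierarchical models with group differences in β, κ or learning rates, to compare randomness, habit and relearning accounts.
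6. Repeat everything on simulated groups differing only in κ, then only in β, since this procedure lacks validation. If it confuses them, give clinicians a "lower-value choice rate" and both interpretations.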